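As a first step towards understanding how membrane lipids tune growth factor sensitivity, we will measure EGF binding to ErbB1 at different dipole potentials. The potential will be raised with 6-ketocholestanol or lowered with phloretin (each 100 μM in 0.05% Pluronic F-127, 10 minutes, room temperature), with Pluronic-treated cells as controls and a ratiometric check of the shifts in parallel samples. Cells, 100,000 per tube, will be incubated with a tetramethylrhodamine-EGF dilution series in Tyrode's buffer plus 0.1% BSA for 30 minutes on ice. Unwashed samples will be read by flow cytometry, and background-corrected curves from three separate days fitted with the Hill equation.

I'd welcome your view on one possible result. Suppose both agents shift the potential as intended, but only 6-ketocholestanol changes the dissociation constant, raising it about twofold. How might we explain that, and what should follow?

The dipole potential arises from aligned lipid and water dipoles, and its strong field is confined to the membrane and its interface. EGF binds the ErbB1 ectodomain several nanometres farther out. The potential would therefore affect binding mainly through the transmembrane helix, altering receptor conformation, dimerization or clustering. Incubation on ice suppresses internalization, so the curves report surface binding.

Could the rhodamine label be sensing the potential instead? It would have to enter the membrane interface while attached to receptor-bound EGF, which is unlikely for a dye on a soluble protein held well above the bilayer. Any ordinary effect of labelling on affinity is shared by treated and control cells, so the label is not a credible explanation for the twofold change.

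I would read the result as showing that 6-ketocholestanol lowers the receptor's apparent affinity for EGF, consistent with a raised dipole potential favouring a lower-affinity state. The change is modest, roughly 0.4 kcal/mol. It would nearly halve occupancy at low EGF concentrations while making little difference at saturation.

The lack of a phloretin effect does not contradict this. Conformational equilibria need not respond symmetrically: if the receptor already favours its higher-affinity state at the resting potential, lowering the potential adds little, while raising it can shift the balance. Phloretin may also produce a smaller shift, which your ratiometric data will show.

Next, titrate 6-ketocholestanol and plot the dissociation constant against the measured shift, then ask whether adding phloretin restores both. Restoration would tie the effect to the potential itself, as distinct from the sterol's effect on lipid packing. Compare maximal binding and Hill coefficients from the existing fits, and then measure receptor clustering and phosphorylation across EGF doses at 37°C to learn whether weaker binding translates into lower sensitivity.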